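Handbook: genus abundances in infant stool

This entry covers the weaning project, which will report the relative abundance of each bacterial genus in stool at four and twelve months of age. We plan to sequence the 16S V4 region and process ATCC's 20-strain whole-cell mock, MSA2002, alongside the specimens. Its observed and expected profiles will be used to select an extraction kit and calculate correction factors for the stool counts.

1. Hold off on correction factors. In one lot of MSA2002, and possibly others, V4 reads heavily overrepresent *Bacillus* across extraction methods. Some kits give more than 30% where about 6% is expected. Calibrating to that could shrink genuine stool *Bacillus* roughly fivefold.

2. Extract MSA2002 and the ZymoBiomics whole-cell mock in duplicate with each kit. Methods that show the ATCC excess recover Zymo genera within threefold, so one mock alone could disqualify a useful kit.

3. Calculate expected shares by multiplying certified cell proportions by 16S copy numbers and rescaling to 100%, because reads represent gene copies.

4. Divide observed by expected share for each genus, and compare these ratios across kits. If all kits badly skew one mock in the same way, document it and exclude that mock from scoring. Otherwise score both.

5. Investigate absent genera even in an excluded mock, since they can reveal primer or pipeline gaps.

6. Treat the winner as provisional, because nobody knows which mock better predicts accuracy in stool. Use that kit for both ages, and report abundances without any correction derived from an excluded mock.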